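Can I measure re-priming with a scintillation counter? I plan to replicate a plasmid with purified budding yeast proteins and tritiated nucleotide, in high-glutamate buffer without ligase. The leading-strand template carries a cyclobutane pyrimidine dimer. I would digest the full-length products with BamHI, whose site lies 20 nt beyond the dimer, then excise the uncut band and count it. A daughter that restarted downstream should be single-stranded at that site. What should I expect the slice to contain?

Best answer: Expect re-primed daughters mixed with some lagging-strand daughters. The re-primed ones escape because the site lies in their gap. Some lagging-strand daughters also survive this cut, for reasons that are unclear. A counter adds the two together, so calling all those counts restart will overestimate it. You need to see the nascent strands, so prepare a portion with a label you can image.

1. Cut the labelled products near the origin to remove the other fork's arm, and gel-purify the full-length DNA.

2. Digest with BamHI. For the last 5 min, add 1 μL of a 1:25 dilution of DpnI to remove unreplicated methylated template.

3. Run a native gel, followed by a denaturing second dimension. This is the step that decides the interpretation. Re-primed daughters release a stalled strand and a restart strand, whereas lagging-strand daughters release Okazaki fragments.

4. Check that the stalled and restart strands disappear with undamaged template and, in a separate reaction, without Mcm10.

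That is enough to show re-priming. For counting slices you will want cleaner material. If your plasmid has the sites, spanning about 20 to 85 nt past the dimer, use 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart at 37°C for 1 h. This mix removes nearly all the lagging-strand contamination while restart strands remain. Copy it whole at first, since the benefit could come from the farther sites or just from more chances to cut. It also cuts daughters whose gaps end before the farthest site.

To learn whether you need that reach, divide one sample among BamHI, triple BamHI, the farthest enzyme alone and all three. Count slices from the digest that clears Okazaki fragments while keeping the most restart signal, and report the result as a lower bound.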